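Press on the lining of a mouse's mouth, and cells labelled by the driver Atoh1-CreERT2 light up with calcium. In skin this driver marks touch-sensing Merkel cells, but here most of its label can lie in other pressure-responsive cells. The signals are real, yet are assigned to the wrong cells.

Selectivity, in short, has been established only where somebody has looked.

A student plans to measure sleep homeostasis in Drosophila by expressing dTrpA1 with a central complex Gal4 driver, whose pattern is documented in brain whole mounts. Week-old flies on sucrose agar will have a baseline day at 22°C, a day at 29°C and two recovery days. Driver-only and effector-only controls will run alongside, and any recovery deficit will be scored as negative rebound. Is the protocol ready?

The tool will act throughout an animal, although its credentials come from one organ. Wherever that is so, unnoticed populations can add sound responses that ordinary controls leave untouched. The brain is this driver's skin, and the ventral nerve cord may be its mouth. If cord cells reduce later sleep, the student will overestimate the rebound, or report one where none exists.

The protocol needs another arm, because sleep induced by brain neurons can be followed by a deficit that depends on other cells, probably in the cord. This is known for just one driver. Since a sleep record cannot be examined cell by cell, add flies carrying tsh-Gal80 to repress cord expression, with their own parental controls, and run all genotypes together. Image GFP at identical settings to confirm that the cord is cleared and the brain target retained. Test whether Gal80 alters each phase. A deficit that disappears while induction stays comparable should not be scored as rebound.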